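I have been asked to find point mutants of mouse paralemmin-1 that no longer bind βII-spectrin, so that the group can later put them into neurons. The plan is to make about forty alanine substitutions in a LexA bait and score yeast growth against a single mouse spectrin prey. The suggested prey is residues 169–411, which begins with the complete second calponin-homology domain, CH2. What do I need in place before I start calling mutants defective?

Every call will be a drop from the wild-type signal, so that signal has to be strong. With 169–411 it will be weak, and I would struggle to tell a mild defect from a complete one. Although the fragment respects the domain boundary, it keeps the first helix of CH2, which suppresses the signal with paralemmin-1. Going longer is worse, since 1–411 gives nothing. Starting just after the helix, at 185, gives a strong signal, so my screening prey will be 185–411.

I will put wild-type bait with both 169–411 and 185–411 on the plates as references, pair each prey with empty bait vector, and blot for prey levels. I will also blot the mutant baits, so that a missing protein is not scored as lost binding. Spotting on increasing 3-aminotriazole will separate partial defects from severe ones.

The neuronal work needs its own readout, because overexpressed paralemmin-1 lacking exon 8 joins and remodels the spectrin lattice despite giving no yeast signal. I will pass on the well-expressed mutants that lose growth with 185–411 as candidates for that test.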